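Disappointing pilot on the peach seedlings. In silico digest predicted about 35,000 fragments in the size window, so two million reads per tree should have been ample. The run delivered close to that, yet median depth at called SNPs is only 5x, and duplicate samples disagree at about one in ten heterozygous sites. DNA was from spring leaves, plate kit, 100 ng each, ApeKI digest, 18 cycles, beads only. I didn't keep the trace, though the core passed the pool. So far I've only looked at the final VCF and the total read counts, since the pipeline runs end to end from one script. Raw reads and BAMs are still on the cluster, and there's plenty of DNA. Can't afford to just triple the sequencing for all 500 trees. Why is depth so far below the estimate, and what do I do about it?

Your reads are probably spread over far more than 35,000 fragments, because beads alone don't enforce that size window. Chloroplast or repeat fragments may also be swallowing reads, followed by losses to adapter dimers or demultiplexing. At 5x, missed alleles explain the disagreements.

Check a few samples, counting reads after demultiplexing, trimming and mapping, with organelle genomes included, then examine depth per locus.

Many shallow loci call for Pippin or gel selection. Organelle or repeat pileups call for a window or enzyme that avoids them. For dimers, reduce adapters and repeat the cleanup. Pipeline losses may only need corrected barcodes or trimming.

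Retest a dozen trees with duplicates before scaling up. If depth stays low, switch to PstI and MspI for fewer, deeper loci.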